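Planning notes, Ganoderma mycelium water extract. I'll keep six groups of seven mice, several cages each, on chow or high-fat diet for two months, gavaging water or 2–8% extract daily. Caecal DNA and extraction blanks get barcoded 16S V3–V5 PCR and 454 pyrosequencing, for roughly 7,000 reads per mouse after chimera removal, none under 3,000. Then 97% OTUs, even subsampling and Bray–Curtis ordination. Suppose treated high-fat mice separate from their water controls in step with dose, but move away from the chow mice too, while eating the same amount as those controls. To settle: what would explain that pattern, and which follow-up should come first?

Bray–Curtis measures differences in the relative abundance of OTUs, so communities can diverge in many directions. Chow and high-fat mice define only one of them. A mycelium water extract supplies glucans and other polysaccharides that largely escape host digestion and reach the caecum, where they favour bacteria able to use them. Neither base diet supplies that same mixture.

The likeliest explanation is therefore that the extract selects a community of its own, more strongly as the dose rises. Equal food intake argues against the shift coming from eating less fat. Cagemates share microbes, but a dose-ordered trend across several cages per group is hard to attribute to housing. Moving away from chow means the original community has not been restored, and it says nothing either way about benefit.

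The first follow-up needs no new mice. I'll confirm the pattern in the full distance matrix, using cage as the unit of replication, then identify the OTUs that rise or fall with dose and see whether they move the same way in extract-treated chow mice. Matching shifts would support a direct effect of the extract on either diet, while shifts confined to high-fat mice would suggest dependence on diet or host metabolic state.

After that, I'll compare the high-molecular-weight polysaccharide fraction with the remainder to locate the activity. If weight or inflammation also improves, faecal transfer can test whether the altered community contributes.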